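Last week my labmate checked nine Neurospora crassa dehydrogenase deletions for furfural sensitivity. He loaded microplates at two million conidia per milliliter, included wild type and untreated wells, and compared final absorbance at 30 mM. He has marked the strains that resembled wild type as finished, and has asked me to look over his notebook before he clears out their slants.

The controls are sound, but the slants should stay. His readings describe early submerged growth at one dose, and a strain that passes that test can still spread poorly on agar containing furfural. Nobody knows how common this is, so he needs to look at all nine directly.

The main repair is an agar series beside a repeat of the liquid run. Both need wild type, the same carbon source, three independent replicates, and a strong dose as well as zero and moderate ones. He can start with 60 mM and adjust it on wild type in each format.

He should spot equal inocula and measure radii over several days, waiting out an initial stall that may approach two days. After recording that delay, he should fit slopes to the growing phase and calculate S = (mutant treated/untreated slope)/(wild-type treated/untreated slope). An S below one by more than wild-type variation marks a candidate, whatever the wells say.

Germination at four and six hours, liquid lag and endpoint inhibition each deserve their own column, because a deletion may alter just one. Any repeatable sensitivity earns a complementation test in the format that exposed it. Only strains that pass everywhere are finished.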